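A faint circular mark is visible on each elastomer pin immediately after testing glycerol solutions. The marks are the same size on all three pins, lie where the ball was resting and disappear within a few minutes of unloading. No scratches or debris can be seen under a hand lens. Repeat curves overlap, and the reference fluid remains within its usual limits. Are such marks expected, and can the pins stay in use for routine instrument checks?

Yes, these marks are expected, and the pins can stay in use. Elastomers creep a little under a loaded ball and take time to spring back. Dents that fade within minutes are ordinary viscoelastic recovery, and their equal size suggests that the load is shared evenly. Your overlapping repeats and normal reference results show no sign of an effect on the measurement.

Carry on with your usual cleaning, rinsing the glycerol off with deionised water and letting the pins dry. Lift the ball between runs and store the pins unloaded, since prolonged loading can leave a lasting dent.

Replace the set at your normal interval, or sooner if marks remain overnight, the surfaces become scuffed or tacky, or the reference drifts despite cleaning. A line in the method saying that temporary circular marks are normal will save the next operator from discarding good pins.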